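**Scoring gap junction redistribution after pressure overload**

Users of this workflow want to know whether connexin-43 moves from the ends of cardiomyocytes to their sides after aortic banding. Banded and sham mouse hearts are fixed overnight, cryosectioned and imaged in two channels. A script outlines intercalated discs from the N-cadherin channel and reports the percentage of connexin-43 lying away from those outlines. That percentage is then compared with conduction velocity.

1. **Fix in 3% glyoxal without acetic acid or ethanol.** Mix 3.75 mL of 40% stock with 46.25 mL PBS and record the pH. Overnight paraformaldehyde (PFA) and acidified brain recipes both weaken N-cadherin severalfold. The script then misses discs and scores their connexin-43 as lateral.
2. **Perfuse with PBS, then fixative, and immerse overnight at 4°C.** Treat both groups identically so that preparation cannot mimic disease.
3. **Wash, then use 15% and 30% sucrose, overnight each.** This limits freezing damage.
4. **Permeabilize sections for one hour before blocking and staining.** PBS with 0.5% Triton X-100 and 0.2% Tween-20 helps antibodies enter.
5. **Validate on spare sham hearts.** Evidence is limited, especially for connexin-43, so compare peak-to-valley intensity ratios against brief and overnight PFA. Test any additive separately.
6. **Inspect before scoring.** Outlines should capture the discs, with connexin-43 adjoining N-cadherin. Check eosin sections for gaps, because shrinkage, which is marked with 9% glyoxal/8% acetic acid, distorts cell borders.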